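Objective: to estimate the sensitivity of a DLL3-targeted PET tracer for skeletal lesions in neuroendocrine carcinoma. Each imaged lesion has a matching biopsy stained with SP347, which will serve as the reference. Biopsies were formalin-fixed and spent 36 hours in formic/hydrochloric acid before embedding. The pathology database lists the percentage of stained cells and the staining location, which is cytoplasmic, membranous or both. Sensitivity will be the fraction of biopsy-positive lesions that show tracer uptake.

Ordinarily every stained biopsy would enter the denominator, but prolonged strong acid can create membranous SP347 staining in negative cells, making correct negative scans look like misses. We will therefore require granular cytoplasmic staining for reference positivity. Membranous-only biopsies will be labelled "indeterminate, possible decalcification artefact" and counted separately. They cannot serve as negatives, because acid also erases real signal. They will re-enter only if undecalcified or validated, gently decalcified tumour from that lesion settles their status. Since evidence is limited to cell lines, we will check acid-treated negative controls ourselves.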